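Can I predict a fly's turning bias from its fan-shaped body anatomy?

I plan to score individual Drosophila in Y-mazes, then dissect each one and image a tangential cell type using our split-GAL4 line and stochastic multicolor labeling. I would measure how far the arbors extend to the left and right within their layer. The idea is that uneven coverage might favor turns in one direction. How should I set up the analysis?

Establish that uneven coverage exists outside your line before regressing behavior on it. Partial fan-shaped body arbors appear in at least one split-GAL4 line, where many are described as stopping short by differing amounts, unlike the same types in other lines. Such shortening could pass for individuality, however many flies you score.

Take any known layer-spanning types your line labels and measure single-cell width as a fraction of layer width. Compare them with an unrelated line, using the same reporter and several brains each. Shortfalls in yours mean your target could be underestimated too. Normal spans argue against a general fault but don't validate the target.

Then image your cell with another driver, ideally sharing the reporter and neither hemidriver. Electron microscopy can support a partial shape if no driver exists, but one specimen cannot establish the fly-to-fly variation you need.

Meanwhile, report the shape as provisional, with line and cell count, and model both measured and full coverage. Your proposed explanation disappears under full coverage, so secure the second driver before starting the large behavioral screen.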